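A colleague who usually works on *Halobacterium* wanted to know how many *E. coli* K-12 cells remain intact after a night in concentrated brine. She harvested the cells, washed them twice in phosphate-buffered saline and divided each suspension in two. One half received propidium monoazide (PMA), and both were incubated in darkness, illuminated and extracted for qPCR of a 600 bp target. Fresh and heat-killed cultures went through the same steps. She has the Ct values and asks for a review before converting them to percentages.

Her procedure is sound, and she can go ahead with the conversion.

The mention of brine deserves a moment's thought. When *Halobacterium* is stained in roughly 4 M NaCl, the salt weakens PMA and the protein S-layer apparently hinders its entry, so a few percent of dead cells read as alive. That organism risks bursting on simple dilution. It needs 2 M NaCl supported by 15% sucrose, EDTA to disaggregate the S-layer, and a long amplicon.

Her cells, however, met the dye in phosphate-buffered saline. The brine had been washed away, and K-12 has no S-layer. Adding EDTA would only risk damaging the survivors' outer membranes.

For each sample, she should calculate ΔCt = Ct(with PMA) − Ct(without PMA). With efficient amplification, the intact fraction of recovered cells is about 2^−(ΔCt − ΔCt of fresh cells). As always, the fresh control should barely shift, and the killed control sets the background. A loss of half the cells moves Ct by just one cycle, so modest losses are best reported as ranges.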